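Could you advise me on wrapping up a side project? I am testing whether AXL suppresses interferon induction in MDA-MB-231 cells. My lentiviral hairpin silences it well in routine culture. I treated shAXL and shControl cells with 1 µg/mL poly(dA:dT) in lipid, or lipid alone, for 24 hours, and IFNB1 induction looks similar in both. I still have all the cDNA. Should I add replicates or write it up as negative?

Before doing either, run AXL on that cDNA. Poly(dA:dT) can bring a silenced message back within 24 hours without altering it in controls, and extra replicates cannot repair a vanished knockdown. This is sparsely documented, so check your own cells.

With ΔCq as AXL minus reference, calculate 2^−(ΔCq_shAXL − ΔCq_shControl) for each treatment. If this remaining fraction nears 1 after DNA, your question is still open, so repeat with AXL knockout or a selective inhibitor. If it stays low, and protein stays depleted throughout, consider saturation, redundancy or a true negative.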